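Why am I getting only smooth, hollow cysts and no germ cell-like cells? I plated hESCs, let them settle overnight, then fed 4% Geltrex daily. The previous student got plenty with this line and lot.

The first thing I'd change is the overnight wait. With a next-day overlay, hESCs tend to form smooth epiblast-like or amniotic cysts. Adding it about 2 hours after seeding gives irregular, mixed cysts, where amnion-like cells induce germ cells in their neighbours. Since the line and lot have worked before, I'd go through the setup in this order:

1. The overlay is too late. Plate single cells on a 1% Geltrex coating with 10 µM Y-27632. At 2 hours, gently change to 4% Geltrex medium, keeping the inhibitor so the cells survive. Remove it 24 hours after seeding and renew the overlay daily. Check the student's notes for their timing.
2. The density is off. Aim for 30,000 single cells/cm², and compare 20,000 and 45,000 if needed, though this won't rescue a late overlay.
3. The Geltrex has suffered from warming or repeated thawing. Thaw an untouched aliquot on ice, check that a neat drop gels at 37°C, and make the overlay fresh in cold medium.
4. The starting cells or medium differ. Thaw a vial near the student's passage, use it at 60 to 70% confluence and match their medium, since mTeSR and E8 may behave differently.

The quickest clue is in your current cysts. Thick, columnar, SOX2-positive walls mean they have stayed pluripotent, while thin, ISL1-positive walls mean amnion is forming. Uniform cysts of either kind point to overlay timing or concentration.

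For the next run, put your present setup beside 2-hour and 12-hour overlays, and fix four and six days after plating. Look for SOX17, TFAP2C and NANOG in the same nuclei, using z-stacks to catch small clusters. Include one well with about 50 ng/mL BMP4 as a positive control. If only that works, the cells are competent and you have a usable fallback. If it also fails, verify the antibodies and thaw fresh cells.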